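RNA quantification is meant to measure gene activity, which can then be related to patient survival. For a barely active gene, two accepted pipelines can yield different conclusions from the same patients, possibly because they allocate scarce reads differently.

Molecular simulation is meant to find a molecule's shape. Runs on a cyclic peptide can unanimously get it wrong, because all face an energy barrier that none can climb. In both cases, checks inside one procedure miss that procedure's own influence.

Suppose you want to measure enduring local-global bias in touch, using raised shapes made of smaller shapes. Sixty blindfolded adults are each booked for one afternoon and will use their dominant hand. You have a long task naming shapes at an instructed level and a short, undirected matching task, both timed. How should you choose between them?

With one booking, any consistency check reuses the same circumstances, whose effects then masquerade as lasting differences.

| Case | Held fixed | False comfort |
|---|---|---|
| Gene | Pipeline | Narrow interval |
| Peptide | Sampling protocol | Agreeing runs |
| Touch | Afternoon | Agreeing halves |

You could therefore select a score whose rankings soon dissolve.

In vision, directed bias can win on split-half yet retest at only 0.3–0.4, whereas matching, even by reaction time, tentatively reaches about 0.7. Touch may differ, so measure it. Book another afternoon a week later, bootstrap participants for split-half and retest correlations, and choose on retest. Don't eliminate the short task beforehand, because even its corrected split-half is too noisy to mark the best it can do.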